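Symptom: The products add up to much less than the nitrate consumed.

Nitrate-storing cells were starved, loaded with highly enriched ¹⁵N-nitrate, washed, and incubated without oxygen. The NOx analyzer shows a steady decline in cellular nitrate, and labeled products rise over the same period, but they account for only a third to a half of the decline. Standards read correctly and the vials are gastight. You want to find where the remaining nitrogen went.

A NOx analyzer counts nitrate of both isotopes, whereas ¹⁵N products reflect only the labeled part of the store. Cells can retain old nitrate through days of starvation, so that part may be far smaller than the tracer's purity suggests. This alone can depress yields two- to threefold.

1. Take at least three washed samples from time zero, using frozen material if necessary. Extract them by repeated freezing and thawing, and subtract nitrate carried in adhering water.
2. Determine f = ¹⁵N-nitrate / total nitrate in those extracts, separately for each batch.
3. Recalculate every yield as excess ¹⁵N gained / (f × total stored nitrate consumed).
4. Add up ammonium, nitrite, and gases. Investigate leakage or assimilation only if a remainder persists.

This calculation requires a constant f, so rule out uptake of external nitrate or measure f at several times. Recovery significantly above 100% means that a measurement or assumption needs checking.

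If no starting material survives, present the tracer-based yields as lower bounds, show how they vary over plausible values of f, and treat unlabeled product as the first candidate for the gap.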